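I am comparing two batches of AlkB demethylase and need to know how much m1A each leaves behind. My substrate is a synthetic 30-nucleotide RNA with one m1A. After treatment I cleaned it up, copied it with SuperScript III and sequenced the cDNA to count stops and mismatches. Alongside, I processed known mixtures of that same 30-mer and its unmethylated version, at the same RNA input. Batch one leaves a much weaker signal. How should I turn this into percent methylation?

Most people would first plot a standard curve from the mixtures and read the samples off it, and here that is right.

Such curves can mislead when they are carried from a short oligonucleotide to native RNA, or from one site to another. Reverse transcriptase copies some m1A correctly, and that hidden share can differ even between sites with matching neighbours. Your standards and samples, however, are the same molecule, read at the same position under the same conditions. The curve already includes whatever share goes unseen.

1. For every library, calculate a, the fraction of reads covering the 3′ neighbour that end there, and m, the mismatch fraction at the site.
2. Combine them as s = a + (1 − a)m.
3. Plot s against the known methylated fraction, check that it is roughly linear, and fit a line.
4. Calculate each sample's remaining methylation as 100 × (s − intercept)/slope, staying within the standards' range.

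If the gap exceeds the variation between replicates, conclude that batch one removed more m1A.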